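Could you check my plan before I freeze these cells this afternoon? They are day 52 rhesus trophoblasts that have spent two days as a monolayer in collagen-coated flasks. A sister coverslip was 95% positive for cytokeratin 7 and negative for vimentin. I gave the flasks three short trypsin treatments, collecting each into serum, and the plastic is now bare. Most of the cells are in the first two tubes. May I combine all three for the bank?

Yes, combine them. Early trypsin fractions are a concern when you start with minced villi, where the best trophoblasts may stay in the tissue until the fourth round or later. You started with a monolayer of known purity, and it has all detached, so further rounds have nothing to recover.

Pellet the combined suspension, count the viable cells and resuspend them in cold freezing medium containing 10% DMSO. Cool at about 1 °C per minute, transfer to liquid nitrogen storage, and thaw one vial for your routine recovery check.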